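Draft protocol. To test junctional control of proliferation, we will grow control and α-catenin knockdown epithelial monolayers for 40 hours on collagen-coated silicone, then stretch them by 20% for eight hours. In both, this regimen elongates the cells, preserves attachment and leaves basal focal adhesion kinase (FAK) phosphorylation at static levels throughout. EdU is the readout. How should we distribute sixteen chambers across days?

Comments. Stretch acts on matrix contacts and junctions together, and two signals of opposite sign can pass for no signal. In some monolayers, even those with few visible adhesions, FAK activation probably masks junctional growth inhibition, so the comparisons need FAK blocked. Experience varies among laboratories, and the deciding check is whether stretch raises FAK phosphorylation. Your draft already answers that for both groups. With no rise to suppress, all sixteen chambers can go to the standard design.

1. Run four independent experiments, each with a static and a stretched chamber for each knockdown.
2. Add 10 µM EdU at six hours, and hold the stretch for two more.
3. Divide each stretched labelled fraction by its static match, and compare log ratios between knockdowns.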